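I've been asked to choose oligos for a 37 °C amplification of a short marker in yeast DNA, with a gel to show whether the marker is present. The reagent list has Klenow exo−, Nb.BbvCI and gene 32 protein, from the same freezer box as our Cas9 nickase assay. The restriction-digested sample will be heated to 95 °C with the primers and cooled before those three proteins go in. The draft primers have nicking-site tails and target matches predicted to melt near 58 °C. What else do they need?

These proteins make me think of the overhang rule. When two Cas9 nickases open an otherwise double-stranded target, each primer has to extend past the exposed flap, and that extension needs its own Tm above 50 °C. Without it there is no exponential amplification, however good the overall figure looks.

But how is my template opened? It is heated to 95 °C with the primers present, and Cas9 never enters the tube. This is conventional strand displacement amplification of heat-denatured DNA. Each primer has its entire binding site available, so I have no boundary at which to divide it into a flap segment and an overhang.

The Tm of the full target-binding sequence is therefore the number I want. I leave out the tail, which has no partner on the original template. Values near 58 °C are ample for a reaction at 37 °C.

I'll do my usual checks of nicking-site orientation, hairpins and primer dimers, and plan a no-template lane. Then I'll order the primers at their present length.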